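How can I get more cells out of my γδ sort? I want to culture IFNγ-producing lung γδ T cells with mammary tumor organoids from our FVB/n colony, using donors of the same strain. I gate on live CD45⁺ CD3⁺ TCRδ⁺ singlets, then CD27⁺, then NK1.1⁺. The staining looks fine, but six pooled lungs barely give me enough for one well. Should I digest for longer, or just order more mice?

The γδ subset that NK1.1 favors depends on the mouse strain. It goes with CD27⁺, IFNγ-biased cells in C57BL/6J, but with CD27⁻, IL-17-biased cells in FVB/n, notably lung Vγ6⁺ cells. Good staining cannot tell you which relationship you have.

So delete your last gate before buying mice. It throws away scarce CD27⁺ cells and may concentrate any Vγ6⁺ cells that slipped through. Keep the upstream gates, draw the CD27 cutoff from a fluorescence-minus-one tube, and take everything above it. Don't swap in NKG2D, which leans toward CD27⁻ cells in both strains. You may still need to pool, as CD27⁺ cells are a minority in lung.

The strain evidence is modest, and it doesn't establish whether NK1.1⁺ or NK1.1⁻ cells inside the FVB/n CD27⁺ gate secrete more IFNγ. You can check by giving both fractions, plus some CD27⁻ cells, three hours of PMA, ionomycin and brefeldin A, then staining for IFNγ and IL-17A. Restore the gate only if the extra purity is worth the empty wells.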